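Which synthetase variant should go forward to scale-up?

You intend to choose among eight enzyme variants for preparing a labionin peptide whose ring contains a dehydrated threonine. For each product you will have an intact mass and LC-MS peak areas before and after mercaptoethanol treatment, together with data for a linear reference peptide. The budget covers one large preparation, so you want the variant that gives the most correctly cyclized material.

Ranking by least adduct could discard your best enzyme. In at least one scaffold, dehydrobutyrine within a labionin ring takes up mercaptoethanol while its linear counterpart does not. An unreactive reference therefore cannot make the adduct a measure of failure, and your scaffold needs checking.

Test untreated portions of each product with iodoacetamide, looking for the +57.02 Da that marks free cysteine. Hydrolyze and derivatize the promising products for LC-MS, since lanthionine plus dehydroalanine matches labionin in mass. Scale up the variant giving the most confirmed labionin product with the least free cysteine.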